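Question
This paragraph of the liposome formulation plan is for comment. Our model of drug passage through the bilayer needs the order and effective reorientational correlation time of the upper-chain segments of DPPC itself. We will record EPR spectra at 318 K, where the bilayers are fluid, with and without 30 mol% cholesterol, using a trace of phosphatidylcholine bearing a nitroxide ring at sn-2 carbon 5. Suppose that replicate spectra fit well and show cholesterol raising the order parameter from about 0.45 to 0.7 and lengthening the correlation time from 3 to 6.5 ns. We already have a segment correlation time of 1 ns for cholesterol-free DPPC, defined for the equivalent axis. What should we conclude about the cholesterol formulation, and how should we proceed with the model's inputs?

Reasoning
The tempting step is to say that cholesterol slows the probe by 6.5 over 3, multiply your 1 ns by that, and enter about 2.2 ns. Let's see what has to be true for that to work.

Could the fits be confusing order with rate? They can trade off, but nanosecond motion suits nitroxide EPR, and I am willing to accept your fits as a description of the probe. Could the label be disturbing the whole membrane? At trace levels that is unlikely. However, dilution does nothing about local disturbance, because every molecule you observe carries a bulky ring at the very segment you care about.

Your own numbers show that this matters. Without cholesterol, the probe takes 3 ns where the native segment takes 1 ns, and the equivalent axis rules out a simple difference of definition. Scaling assumes that this threefold discrepancy stays constant when cholesterol is added. Yet carbon 5 lies alongside the rigid sterol rings, which could obstruct a protruding nitroxide much more than a methylene group. One baseline comparison cannot test that.

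Doesn't the higher order imply slower motion anyway? It need not, since order describes the range of angles explored, while correlation time describes how quickly orientation is forgotten. A segment confined to a narrower range can fluctuate just as fast, and its effective correlation time can even shorten. I know independently that cholesterol strongly orders fluid DPPC chains, so I trust that trend, but I have no comparable reason to trust a doubling of the native time.

So I would conclude confidently that the formulation has more ordered upper chains and that the probe reorients more slowly, with 0.7 serving only as a provisional estimate of native order. Enter neither 6.5 nor 2.2 ns. Obtain the inputs by deuterium NMR on DPPC deuterated at sn-2 carbon 5, at 318 K with and without cholesterol, using splittings for order and relaxation for dynamics, converted to your model's definitions. Until then, treat the cholesterol correlation time as unknown, including values at or below 1 ns.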